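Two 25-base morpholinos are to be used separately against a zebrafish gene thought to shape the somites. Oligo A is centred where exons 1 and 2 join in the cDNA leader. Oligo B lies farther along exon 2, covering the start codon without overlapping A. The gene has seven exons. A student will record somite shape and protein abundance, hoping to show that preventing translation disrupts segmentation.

Both targets touch an internal exon, and A's is split by an intron in the genome.

1. Why do these positions matter?

B can cause exon skipping, which occurs in zebrafish even at start codons. A might cause intron retention, since about 12 consecutive paired bases can suffice. That finding rests on slim evidence from Xenopus laevis and needs checking in these fish. Matching phenotypes and reduced protein would therefore leave the mechanism unresolved.

2. What should the student add?

The student should perform RT-PCR at each oligo's phenotyping dose, from exon 1 to exon 3 for skipping and across intron 1 for retention. A long intron needs an intronic primer. DNase treatment, reactions lacking reverse transcriptase and control-injected siblings are essential because DNA and pre-mRNA mimic retention. Enriched products should be sequenced, and normal product quantified against a reference transcript.

3. What can then be claimed?

Unchanged RNA makes a large local splicing effect unlikely at that stage, though specificity controls still apply. Loss of normal product alone is inconclusive. If either oligo enriches an abnormal product, the student should classify it as blocking splicing and perhaps translation too.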